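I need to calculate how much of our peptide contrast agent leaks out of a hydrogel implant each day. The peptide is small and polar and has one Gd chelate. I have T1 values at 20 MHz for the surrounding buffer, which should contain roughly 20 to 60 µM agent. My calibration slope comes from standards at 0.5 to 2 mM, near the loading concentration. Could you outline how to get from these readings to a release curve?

Check the calibration first, because it could make release look about half its true size. Peptide chelates can stick together at millimolar levels, slowing rotation and inflating the slope. This is documented only sparsely, so let your standards decide.

Dilute them to cover 0.02 to 2 mM, with repeated blanks and low standards. Calculate each standard's r1 = ΔR1/c, where ΔR1 is its 1/T1 minus the buffer's. Keep one slope only if r1 stays constant. Otherwise, use r1 from standards near your samples' concentrations. Then multiply ΔR1/r1 by the bath volume to get the amount released into it.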